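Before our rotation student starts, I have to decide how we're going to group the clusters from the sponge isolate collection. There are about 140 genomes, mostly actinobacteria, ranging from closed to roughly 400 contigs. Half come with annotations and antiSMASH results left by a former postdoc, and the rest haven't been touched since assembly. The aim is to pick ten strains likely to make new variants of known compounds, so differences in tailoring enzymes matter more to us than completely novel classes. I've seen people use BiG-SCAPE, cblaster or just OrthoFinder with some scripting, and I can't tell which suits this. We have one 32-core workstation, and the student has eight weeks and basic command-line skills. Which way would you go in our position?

I'd go with BiG-SCAPE, including the MIBiG references, and follow it with clinker on the promising families. BiG-SCAPE tells you which clusters are related to known pathways, but its distances can hide a single tailoring gene difference, so the final choice needs gene level comparison. cblaster is better as the main tool if you already have a handful of target compounds. I'd skip OrthoFinder, which ignores gene neighbourhood and would leave the student mostly scripting.

Start by rerunning everything from unannotated FASTA with one version of antiSMASH, using `--genefinding-tool prodigal --cb-knownclusters`, since mixing old and new results creates the very differences you're looking for. Annotated input passes on its omissions: Prokka by default drops coding sequences that overlap a predicted RNA, so one doubtful tRNA can hide a tailoring gene. Check quality with CheckM2, and flag near duplicates at about 99.5% ANI so you don't pick the same strain twice. Four jobs of eight cores should finish the collection within a few days. Put strain IDs in all file and contig names, and install the databases and test five genomes before the student arrives.

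Run BiG-SCAPE at cutoffs of 0.3, 0.4 and 0.5, using the auto alignment mode to accommodate fragments. Variants may only join their reference at the looser settings. Keep families containing a MIBiG cluster or showing convincing KnownClusterBlast matches to core genes, then look for members with a conserved core and gained, lost or replaced halogenases, P450s, methyltransferases or glycosyltransferases. Use cblaster against all 140 genomes to recover relatives and pieces that the network missed.

Keep the fragmented genomes, but carry the contig edge flag into your spreadsheet. An extra gene within a cluster is believable in a draft, whereas a missing one at a contig end tells you nothing. Before shortlisting on a gain or loss, run tblastn against the DNA that seems to lack the gene, even if it's the MIBiG reference.

I'd allow two weeks for reprocessing, one for networking, three for inspecting the best 15 to 20 families, and two for ranking and overruns. Favour strains that grow well and carry several candidates, and shortlist about fifteen, so that LC-MS in a few media can decide the final ten by what is actually expressed.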